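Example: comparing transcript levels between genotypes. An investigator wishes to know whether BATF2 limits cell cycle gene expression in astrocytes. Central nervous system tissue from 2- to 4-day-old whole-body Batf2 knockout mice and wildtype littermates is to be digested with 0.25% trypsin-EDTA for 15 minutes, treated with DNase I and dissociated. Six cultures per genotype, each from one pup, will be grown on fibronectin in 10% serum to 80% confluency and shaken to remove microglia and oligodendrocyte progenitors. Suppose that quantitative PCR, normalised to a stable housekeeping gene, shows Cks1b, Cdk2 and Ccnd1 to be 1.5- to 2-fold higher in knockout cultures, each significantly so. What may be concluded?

Let's list what separates our two sets of dishes besides BATF2. Both come from littermates and experience the same trypsin, fibronectin, serum and shaking. Dissociation stress fades during days of growth, and although serum stimulates cell cycle genes, it does so in both groups. Any difference in the response to it is itself an effect of genotype.

We should check whether cell composition cancels too, because the knockout affects the whole body and BATF2 has roles in myeloid cells. Shaking leaves some microglia and progenitors behind. However, if contaminants made up roughly 5% more of the knockout cultures, they would need about ten to twenty times the astrocyte level of each transcript to give a 1.5- to 2-fold rise. Against astrocytes that are themselves dividing in serum, that is unlikely for all three genes.

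Next we consider density, since contact inhibition lowers these transcripts. Harvesting on a fixed day could leave one genotype more crowded, but here both are grown to the same 80% confluency. Small errors in judging that should mostly add scatter. If knockout cells grew faster and became more crowded after the shake, we would expect the difference to shrink. The reference gene is stable, so normalisation gives us no hidden offset either.

We may therefore conclude that loss of BATF2 raises Cks1b, Cdk2 and Ccnd1 expression by about 1.5- to 2-fold in cultured neonatal astrocytes, supporting the idea that BATF2 normally limits their expression. The effect could be direct, or could reflect a larger fraction of cycling cells or an earlier developmental influence. Claims about promoter repression, proliferation rate or astrocytes in the intact brain would need their own experiments, but the comparison answers the question posed.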